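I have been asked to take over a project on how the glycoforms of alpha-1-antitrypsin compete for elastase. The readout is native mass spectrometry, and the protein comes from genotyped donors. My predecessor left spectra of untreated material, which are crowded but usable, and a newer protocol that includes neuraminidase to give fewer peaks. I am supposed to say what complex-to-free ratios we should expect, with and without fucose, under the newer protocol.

My first thought is that the fucose is still there, so its old advantage should carry over. But I need to ask what it acts through. In M1V, core fucose seems to position the sialylated arm tips near the reactive center loop. That explanation rests on simulation, though the practical result is firm: desialylation removes the advantage. Reusing the old numbers would overrate the fucosylated form, so I will predict one ratio for both members of each desialylated M1V pair.

The digestion is an experimental variable, and I should test it as one. I will split each sample, digest half, confirm that the sialic acid is gone, and add equal substoichiometric elastase doses. For peaks one fucose (146 Da) apart, I will calculate R as complex over free intensity, and F as fucosylated R over non-fucosylated R. If three or more independent experiments put F and its uncertainty within our tolerance around one, the pair shares a reference.

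Each variant gets its own comparison, because M3 lacks the advantage even before digestion.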